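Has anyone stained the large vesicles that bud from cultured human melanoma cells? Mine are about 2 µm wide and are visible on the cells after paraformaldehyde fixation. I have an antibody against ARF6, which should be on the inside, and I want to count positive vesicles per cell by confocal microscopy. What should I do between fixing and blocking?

Try 0.0015% SDS with 0.0006% Triton X-100 in PBS for 8 minutes at room temperature, then a single gentle wash and no more detergent. Fixed vesicles can come off at only 0.01% SDS with 0.004% Triton, far below customary Triton levels. Even mild staining may remove about half, so report counts as lower limits. These amounts come from limited macrophage work and may not suit melanoma cells. Check retention by counting in transmitted light before and after staining, and verify internal labeling against isotype and detergent-free controls.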